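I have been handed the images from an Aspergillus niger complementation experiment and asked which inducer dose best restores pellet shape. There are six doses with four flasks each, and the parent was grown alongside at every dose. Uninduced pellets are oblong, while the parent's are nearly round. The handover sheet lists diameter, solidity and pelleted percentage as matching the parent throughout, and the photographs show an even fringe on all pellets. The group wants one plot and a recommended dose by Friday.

These numbers come from thresholding a photograph and tracing each pellet. The outline gives area A, maximum diameter D and aspect ratio AR. Dividing its area by that of its convex hull gives solidity S, which drops as the edge becomes ragged. I would normally combine them into a morphology number.

When would that let me down? For roughly elliptical pellets, it behaves like (S/AR)^1.5. If normal hyphae came back in patches, S could fall along with AR, and rounder pellets would earn no better score. But solidity here matches the parent at every dose, and the fringes are even. Nothing is offsetting the change in elongation. Diameter and pelleted percentage match too, so there is no recovery in size or pellet formation for the score to miss. I will use morphology number.

1. I will do my routine check of the outlines, remove debris, touching pellets and mats, and keep the same area cutoffs throughout.
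2. For each pellet, I will calculate MN = 2√A × S / (√π × D × AR), with A in square millimetres and D in millimetres. A perfect circle scores 1.
3. I will average within each flask. That gives me four replicates per strain and dose, however many pellets were photographed.
4. At each dose, I will subtract the complemented strain's mean from the parent's and put a confidence interval on that gap using the flask means.
5. I will rank the doses by absolute gap, smallest first, then compare neighbours and mark those I cannot distinguish as tied.

Friday's plot will show MN against dose for both strains, with one point per flask. I will recommend the dose closest to the parent, or the lowest of the leading doses if several tie.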